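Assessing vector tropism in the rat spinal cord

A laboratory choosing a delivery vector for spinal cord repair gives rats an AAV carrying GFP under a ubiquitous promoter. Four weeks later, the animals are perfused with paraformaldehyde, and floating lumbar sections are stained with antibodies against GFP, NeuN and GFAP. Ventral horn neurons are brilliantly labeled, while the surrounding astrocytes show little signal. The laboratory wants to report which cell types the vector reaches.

Bright neurons do not establish that the stain detects GFP in astrocytes. Aldehyde fixation probably hides epitopes, so thin, dimmer cells can disappear while neurons remain conspicuous. Negative controls cannot reveal this loss.

Before assigning tropism, divide neighboring sections from each rat into two sets, and include uninjected cord in both. Before blocking, heat one set at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine. Cool it and rinse in phosphate buffer. Immunostain both sets together, then image with identical settings sensitive enough for faint astrocytes. Take thresholds from uninjected tissue given the matching treatment.

For each cell type, divide the cells positive for both GFP and the marker by all marker-positive cells. Adopt heating throughout if this fraction rises, controls stay blank, and morphology and markers survive. If nothing is gained, omit it.

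The evidence for this effect is limited, qualitative and drawn from mouse brain, so the paired sections must decide whether it applies to rat cord.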